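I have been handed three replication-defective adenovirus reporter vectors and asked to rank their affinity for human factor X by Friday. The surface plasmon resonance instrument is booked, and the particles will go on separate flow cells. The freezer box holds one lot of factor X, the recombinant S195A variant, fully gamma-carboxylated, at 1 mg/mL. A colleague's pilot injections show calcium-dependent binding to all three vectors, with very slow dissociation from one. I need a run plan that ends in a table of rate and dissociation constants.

The usual approach is to exchange the factor X (FX) into buffer, dilute it and inject it, and its flaw is that plasma-derived stocks can carry active factor Xa. That protease is reported to disturb measurements on some adenovirus types and spare others, so even a shared tube can give a false ranking. With plasma material, I would add 125 µM GGACK for 30 minutes on ice and then dialyze.

My lot is recombinant S195A, though. Its catalytic serine has been replaced, so even molecules that have been converted to Xa cannot work as proteases. There is nothing for the inhibitor to do, and the carboxylated Gla domain that binds hexon is still there. I will run it the ordinary way.

1. I will dialyze the FX and each vector separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4.
2. I will read the FX at 280 nm, taking 1.16 over 1 cm as about 17 µM.
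3. My running buffer will be fresh dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20.
4. Using the pilot, I will choose at least four concentrations bracketing each KD and duplicate one.
5. I will immobilize the lowest usable amount of particles, within roughly 300–5,000 response units, and inject at 50 µL/min. The slow vector gets one extended dissociation.
6. Between cycles, I will apply running buffer with 3 mM EDTA in place of calcium and magnesium for two minutes, then re-equilibrate for one minute.
7. After subtracting reference and blank responses, I will fit a global 1:1 model and calculate KD = koff/kon.

If any curves fit badly, I will withhold their constants and look at aggregation and mass transport. Friday's table will state which FX variant I used.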